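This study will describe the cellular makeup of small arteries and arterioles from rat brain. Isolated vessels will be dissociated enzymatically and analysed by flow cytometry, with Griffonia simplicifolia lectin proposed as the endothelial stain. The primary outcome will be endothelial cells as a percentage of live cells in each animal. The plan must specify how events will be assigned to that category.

Endothelium will be defined by CD31. In rat cortical arterioles dissociated with Liberase TM and trypsin and stained with EDTA present, the lectin marks smooth muscle while endothelium stays negative, so a lectin gate could measure the wrong cell type altogether. Because findings vary among laboratories, the pattern will be checked in our own digest.

One aliquot will receive lectin, anti-CD31 and anti-CD11b in separate colours, alongside single-stain controls. Analysis will be restricted to live single cells, with CD11b-positive microglia and macrophages excluded from both vascular gates.

A lectin-positive population lacking CD31 will be reported as presumptive smooth muscle until smooth muscle actin staining confirms it. Substantial double staining will mean that the lectin binds our endothelium and cannot identify smooth muscle alone. Absent lectin signal will be considered inconclusive until the reagent and buffer pass a positive control. Any change of enzymes, buffer or lectin product will prompt a repeat check.

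The primary outcome will be calculated as 100 × CD31-positive, CD11b-negative live single cells ÷ all live single cells.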